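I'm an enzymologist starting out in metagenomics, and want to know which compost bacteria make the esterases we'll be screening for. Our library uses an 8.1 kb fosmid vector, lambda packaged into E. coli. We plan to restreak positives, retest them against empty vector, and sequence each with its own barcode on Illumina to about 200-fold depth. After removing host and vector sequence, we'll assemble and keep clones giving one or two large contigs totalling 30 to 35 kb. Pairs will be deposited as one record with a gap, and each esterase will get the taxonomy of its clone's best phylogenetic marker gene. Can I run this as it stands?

Your attribution depends on the esterase and the marker gene having come from the same piece of bacterial DNA. Restreaking and retesting establish that the activity belongs to the clone, and individual barcodes keep clones apart. Two ordinary fosmids in one culture would total well over 35 kb, so your filter catches that. Horizontal transfer can blur taxonomy, but that is a general limit on interpretation.

The two contig clones bother me more. At 200-fold depth, a continuous insert should usually assemble in one piece. A repeat or an extreme GC stretch can break it, but so can deleting vector that really lay between two separate inserts.

Would such a molecule be packaged? Lambda accepts roughly 38 to 52 kb. One vector plus your 30 to 35 kb makes 38 to 43 kb, but two vectors plus two shorter fragments with that same total make 46 to 51 kb, which also fits. An internal cos site can go uncut when the head is not yet full enough. Such a clone would restreak cleanly, retain its activity and, after vector removal, give exactly the pair of contigs you accept. You could then name the esterase after an unrelated organism and deposit a linkage that never existed. I am confident this is possible, though its frequency depends on how thoroughly short fragments were removed before ligation.

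So I would change the analysis before running it. Examine the reads before removing vector: a normal clone has two vector to insert junctions and similar vector and insert depth, whereas a double has four junctions and about twice the vector depth. Use that test in place of the narrow size window, which also discards good inserts up to about 44 kb. Then take taxonomy only from the esterase's own contig, depositing pairs separately unless PCR or a long read bridges them without intervening vector. The screening itself can proceed unchanged.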